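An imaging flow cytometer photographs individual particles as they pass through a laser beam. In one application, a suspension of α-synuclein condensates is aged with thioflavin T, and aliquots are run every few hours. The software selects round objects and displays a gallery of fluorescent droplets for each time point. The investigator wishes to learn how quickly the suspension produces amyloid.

The essential step is to measure fluorescence from the entire suspension as it ages. A cuvette fluorometer will serve. Place freshly mixed sample with 10–20 µM dye in a stoppered, thermostatted cuvette, excite at 440 nm, and record at 485 nm at 15-minute intervals. Mix every run in the same way and subtract a protein-free blank.

Where the signal clearly outgrows control drift, divide its increase above the fresh value by the total increase at the plateau. The half-time is the moment this ratio reaches one half. Repeat with independent preparations, and confirm by negative-stain electron microscopy that unbranched fibrils have appeared during ageing.

The cytometer shares the weakness of an ordinary microscope. Condensates take up the dye and glow before any amyloid exists, and they may appear just as round and bright afterwards. Photographing more of them does not remove this problem, while selecting round objects can discard fibril clumps. Some condensates may brighten, but droplet intensity should be used as a clock only after it has been shown to track the bulk curve.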